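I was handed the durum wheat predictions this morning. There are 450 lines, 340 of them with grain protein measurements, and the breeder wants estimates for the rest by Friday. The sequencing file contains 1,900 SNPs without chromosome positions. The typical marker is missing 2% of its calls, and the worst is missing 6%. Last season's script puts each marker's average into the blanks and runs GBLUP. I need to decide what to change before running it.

When would averages cost me accuracy? Mainly when a large share of calls, say half or more, is absent and filling drags every line toward the center. Then I would try random forest imputation and judge it by cross-validated trait prediction, since it can help even with masked-call R² near zero.

But my worst marker lacks only 6%, well inside the roughly 20% where means generally suffice. Observed calls already carry nearly all the relationship information. I will keep the script, cross-validate the protein model as usual, and send the estimates.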